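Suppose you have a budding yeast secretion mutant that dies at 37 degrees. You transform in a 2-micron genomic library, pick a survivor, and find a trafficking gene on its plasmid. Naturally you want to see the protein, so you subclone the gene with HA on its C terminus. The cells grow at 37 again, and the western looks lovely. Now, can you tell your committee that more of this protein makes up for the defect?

You can't yet. Ask yourselves where the ribosome stops. If that library fragment ends inside the gene, translation carries on into the plasmid, and your protein acquires a tail. And what is HA? It's another tail! You may have changed the protein's end twice and called it confirmation, when the ordinary protein rescues nothing. So sequence both joins and translate through to the first stop. Then put the whole gene, untagged, with its own flanking sequences, into that vector. Plate it beside both suppressors and empty vector. Credit dosage only if it rescues about as well.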